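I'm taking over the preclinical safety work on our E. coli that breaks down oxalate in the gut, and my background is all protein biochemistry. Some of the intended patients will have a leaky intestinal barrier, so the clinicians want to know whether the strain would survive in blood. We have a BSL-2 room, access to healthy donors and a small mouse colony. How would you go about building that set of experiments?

I would start with killing assays in human serum and whole blood, then use mice to test escape from the gut. First arrange donor consent and biosafety and animal approvals, and agree acceptance criteria with the clinicians.

1. Check the genome for virulence genes and measure antibiotic susceptibility, so you know an infection would be treatable.
2. Incubate about 100,000 CFU/mL in 50 to 80% serum at 37 °C, plating at 0, 1 and 3 hours. Test five or six donors separately. Include the parent, a sensitive K-12 strain, a known resistant reference and heat-inactivated serum (56 °C, 30 minutes). Grow every strain beforehand in both LB and M9 minimal medium with 0.4% glucose, because some E. coli killed after LB multiply in serum after M9. Judge safety on the highest survival.
3. Repeat in fresh, gently rotated whole blood, which adds phagocytes. Anticoagulate with hirudin, because EDTA, citrate and heparin interfere with complement.
4. Dose mice orally, with and without barrier injury (typically 2 to 3% DSS for five to seven days). Culture blood, mesenteric nodes, liver, spleen and kidneys on agar selective for your strain, including parent and vehicle groups.

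If the strain survives in blood or reaches organs, add an intravenous clearance study. Give the human results more weight, since mouse complement kills E. coli poorly, and test patient sera if possible.

Treat complement like a fragile enzyme, freezing serum promptly in single-use aliquots at -80 °C. Also test bacteria prepared like the final product, though any that reach blood will usually have grown in the gut. M9 may mimic that better than LB, so if they disagree, check with cells washed from fresh feces, ideally from germ-free mice given only your strain. Don't culture them first, since regrowth may erase their adaptation.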